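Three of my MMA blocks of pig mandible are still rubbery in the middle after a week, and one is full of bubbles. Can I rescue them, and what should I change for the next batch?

The rubbery blocks can probably be saved. Seal them under fresh catalyzed MMA and cure at 37 °C for three to five days. If they stay soft, trim them, dissolve the plastic in several changes of uncatalyzed monomer in the hood (allow a week or more), and re-embed. The bubbly block needs re-embedding only if the voids reach the tissue you want.

Soft centers usually mean incomplete dehydration, defatting or infiltration, with weak initiator or oxygen exposure next most likely. Cut into one block: softness confined to the tissue points to processing, so repeat dehydration and clearing before re-embedding. Soft surrounding plastic points to the resin or seal. Bubbles usually mean overheating during cure.

For the next batch, I would do the following:

1. Saw slabs 5 to 10 mm thick, opening the marrow spaces, because mandibular cortex and teeth admit fluids slowly.

2. After fixation, allow two to three days each in 70%, 80% and 95% ethanol and in each of three absolute changes. Defat in two daylong changes of xylene.

3. Infiltrate at 4 °C in a spark-free refrigerator for two to three weeks, with three changes and brief, gentle vacuum. Warm jars before opening to avoid condensation.

4. Use fresh, dry initiator. A typical mix is 80 to 90% MMA and 10 to 20% dibutyl phthalate, with about 1% benzoyl peroxide for infiltration and 2 to 3% for embedding. Dry only small amounts of peroxide, without heat or grinding, since it can explode.

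5. Cure in sealed glass jars with little headspace, standing in a room temperature water bath to carry heat away. Allow one to three weeks, then finish at 37 °C. A prepolymerized base reduces the amount of resin reacting at once.

Cure a vial of resin alone before committing specimens, and replace the reagents if it stays soft. If you need enzyme or antibody staining, consider cold-curing Technovit 9100 instead.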